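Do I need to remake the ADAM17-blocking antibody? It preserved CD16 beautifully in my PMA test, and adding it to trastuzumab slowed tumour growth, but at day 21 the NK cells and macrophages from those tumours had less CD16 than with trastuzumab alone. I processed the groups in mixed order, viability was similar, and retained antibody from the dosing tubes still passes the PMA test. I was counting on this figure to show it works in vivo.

No, the retained antibody still works. More likely, tumour CD16 is a poor readout: it can fall despite effective treatment, possibly through Fc-driven internalisation or TGF-β, which ADAM17 blockade won't prevent. Smaller, responding tumours may also contain different cell subsets, and bound trastuzumab can mask CD16, particularly from clone 3G8.

For the figure, measure percentage CD16-positive blood NK cells, gated without CD16, in isotype, trastuzumab, blocker-only and combination arms. The pattern varies with antibody and model, so first confirm that trastuzumab alone lowers it, then test for rescue. Measure plasma soluble CD16 and NK CD62L too.

In tumours, compare surface and total staining using a noncompeting clone, within matched subsets. Sample 24 to 72 hours after dosing, while sizes are similar, with an ADAM17 inhibitor in the digest.

Check species too. Mouse CD16 isn't shed by ADAM17 like human CD16A, so unless your mice carry human CD16A, use CD62L. For mouse cells, confirm your antibody recognises mouse ADAM17. Slower growth alone could reflect reduced HER ligand shedding.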